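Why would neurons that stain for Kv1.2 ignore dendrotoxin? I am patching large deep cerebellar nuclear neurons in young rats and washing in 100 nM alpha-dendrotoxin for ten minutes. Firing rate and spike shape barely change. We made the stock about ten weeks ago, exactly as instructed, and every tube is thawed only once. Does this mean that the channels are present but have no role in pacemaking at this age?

You cannot tell yet, because your toxin may have faded. Thawing each tube once avoids repeated freezing, but dissolved dendrotoxin may still lose potency while it sits frozen. Beyond about four weeks, a negative result calls for a positive control or new toxin. That figure comes from limited experience and is no measured shelf life, so test your own batch.

Conveniently, your slices contain Purkinje cells. Record their spontaneous inhibitory currents without inhibitory blockers, and apply the same stock through the same lines. If the currents increase, your earlier applications were probably active too. If they do not, you cannot know when the stock failed, and you should start again with a fresh vial. Verify that one as well, log its age at each recording, fix your exclusion rule first, and try to finish within four weeks.

Also graph your existing effects against days since dissolution. A downward trend is a warning, while no trend means little if all the tubes were already old. Simply patching more neurons will preserve any bias.

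Once you have working toxin, expect something modest: around 15 to 20 percent faster firing and a threshold 1.5 to 4 mV lower. To see it, proceed as follows.

1. Silence fast excitatory and inhibitory transmission, since the toxin affects terminals too.
2. Count spontaneous spikes with the holding current at zero.
3. Add steady current to bring the voltage between spikes back to its pre-toxin level. Otherwise, depolarization can inactivate sodium channels and push threshold back up.
4. Build a peak-aligned average of at least 50 spikes for each condition, and measure threshold at 10 V/s.
5. Use progressively larger one-second steps to find the maximum rate maintained during the last 200 ms, which may actually decrease.
6. Look at every cell, because width and interspike voltage can move either way.

Only proven toxin together with confidence intervals excluding meaningful effects would support a minor somatic role. Anything less should be reported as inconclusive, with the aliquot ages.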